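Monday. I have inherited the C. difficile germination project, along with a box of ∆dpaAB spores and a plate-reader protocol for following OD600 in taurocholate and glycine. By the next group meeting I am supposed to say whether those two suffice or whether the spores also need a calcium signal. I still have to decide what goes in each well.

I'm tempted to remove every trace of calcium, but germination seems to need low-micromolar amounts, perhaps as a cofactor. I would mistake losing that for losing the signal. So my minus wells get ordinary buffer with no calcium added, and my plus wells get millimolar CaCl2. Germination in both means the signal is dispensable.

Depletion gets its own plate. I'll find the lowest largely blocking EGTA dose within 0–50 µM, probably near 5, then compare nothing, EGTA, equimolar calcium, and both. Rescue suggests a trace requirement only if calcium alone doesn't stimulate.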